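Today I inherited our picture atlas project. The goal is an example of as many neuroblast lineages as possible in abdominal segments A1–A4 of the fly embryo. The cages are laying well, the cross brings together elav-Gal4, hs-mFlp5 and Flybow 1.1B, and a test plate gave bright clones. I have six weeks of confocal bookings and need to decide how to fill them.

My main decision is when to heat. Shocking everything very early sounds efficient, but recombination apparently waits until a neuroblast has delaminated. I could spend six weeks collecting early lineages and hardly see NB3-3 or NB5-4.

So I will run two sets of one-hour collections at 25°C. One gets its only shock at stages 5–8 (2.5–3.5 hours), the other at stage 11 (6–7 hours). I will try 28 minutes at 37°C on sealed plates and adjust for separable clones. The early set then spends 16–18 hours at 14.5°C and 5.5 at 25°C, while the late set spends 20 and 2. Both get imaged live at stages 16–17.

Pictures of early lineages must come from the early set. Even those will often lack the oldest neurons, since the first division can precede switching. My captions should say what is absent relative to DiI references.

These windows are not proven optimal, so I will keep a running tally and shift the shock toward any scarce lineage's delamination. I won't promise NB5-5.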